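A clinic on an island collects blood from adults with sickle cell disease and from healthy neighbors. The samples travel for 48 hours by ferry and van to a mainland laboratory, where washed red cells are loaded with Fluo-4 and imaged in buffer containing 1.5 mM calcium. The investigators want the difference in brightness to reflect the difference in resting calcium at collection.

Most people would try room-temperature heparin, keeping calcium available and pumps running. But brightness reflects the balance of leak and extrusion in the final buffer. Warm transit drains ATP and increases leak, even in EDTA, so measured signal = fresh signal × a storage factor above one.

Bringing that factor toward one means supplying fuel and slowing deterioration. Therefore, collect into citrate-phosphate-dextrose-adenine (CPDA), which barely affects fresh signals, and ship at 4°C.

Because findings vary among laboratories, check the factor in patients and controls by dividing each donor's 48-hour reading by their fresh reading.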